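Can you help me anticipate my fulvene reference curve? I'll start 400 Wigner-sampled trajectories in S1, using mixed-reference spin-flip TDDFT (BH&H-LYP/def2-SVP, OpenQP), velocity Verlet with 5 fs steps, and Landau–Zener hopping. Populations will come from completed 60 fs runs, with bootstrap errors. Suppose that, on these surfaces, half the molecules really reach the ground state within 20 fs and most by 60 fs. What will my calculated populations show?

Let's ride along with one fulvene molecule. It arrives in S1 with zero-point motion in every mode, including six C–H stretches with periods of roughly 11 fs. Its exocyclic bond starts lengthening towards the crossing, but we update the forces only every 5 fs.

Velocity Verlet is stable only when the step is shorter than the vibrational period divided by π, about 3.4 fs here. We are well beyond that. In a harmonic estimate, the C–H displacement grows roughly sevenfold per step. A hydrogen starting less than a tenth of an ångström from equilibrium overshoots badly, and within two or three steps we have crushed or broken bonds and a large energy error. Our molecule is being destroyed numerically during the very 20 fs in which it should decay.

Landau–Zener hopping also needs a resolved minimum in the energy gap. A crossing traversed in a few femtoseconds will be missed or given the wrong curvature, so even the earliest hops are unreliable.

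Keeping only completed runs cannot rescue us. Many will fail electronic convergence, and any that finish will be a selected, probably unphysical remainder. Bootstrapping cannot reveal that bias.

We should therefore expect few or no valid 60 fs trajectories, and no meaningful reproduction of the true decay. Any surviving curve might look too slow or too fast. We should use about 0.25–0.5 fs steps, check energy conservation and agreement on halving the step in a small pilot, then run all 400 and account for every failure.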